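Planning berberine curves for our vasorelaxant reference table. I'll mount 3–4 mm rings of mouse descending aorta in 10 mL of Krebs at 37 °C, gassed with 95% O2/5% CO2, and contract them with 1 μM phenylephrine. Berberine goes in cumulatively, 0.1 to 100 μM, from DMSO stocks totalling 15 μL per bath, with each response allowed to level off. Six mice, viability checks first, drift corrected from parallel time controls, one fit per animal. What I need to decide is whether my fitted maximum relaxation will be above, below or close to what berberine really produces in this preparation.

Phenylephrine holds the ring in a sustained α1-mediated contraction, and each berberine addition lowers that tone to a new steady level. The fit estimates where those levels stop falling. It will be accurate if the curve approaches its plateau and the loss of tension is due to the drug.

Berberine relaxes phenylephrine-contracted aorta in the micromolar range, partly through α1 blockade and partly through endothelial and direct smooth muscle effects. A range of 0.1 to 100 μM should therefore cover the rise and reach or approach the top, and waiting for each response to level off avoids underestimating slow relaxation.

The DMSO could in principle add relaxation of its own and push the maximum up. However, 15 μL in 10 mL is only 0.15% by volume, reached at the final addition. At that level any effect on tone should be a few percent at most, as a rough estimate, against a berberine response that removes most of the contraction. Spontaneous fading of tone would push the same way, but the parallel time controls correct for it. Viability checks exclude damaged rings, and one fit per animal gives six independent estimates.

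The fitted maximum should be close to what berberine really produces in this preparation. I will enter it as the mean percentage reversal of the 1 μM phenylephrine contraction, with its confidence interval and n = 6 mice.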